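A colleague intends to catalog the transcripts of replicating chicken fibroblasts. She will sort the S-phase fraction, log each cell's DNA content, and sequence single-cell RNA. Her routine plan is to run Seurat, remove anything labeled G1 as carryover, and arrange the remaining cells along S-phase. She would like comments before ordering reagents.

Removing G1 calls is routine, but it risks deleting replicating cells. Among DNA-verified S-phase CBMS1 mouse stem cells scored alone, G1 is Seurat's majority verdict, with sparse S and G2/M calls marking early and late S.

Whether chicken fibroblasts share this problem needs checking. She should look for frequent G1 calls at mid-S DNA content and, if she finds them, first try phasing by the logged values. For ordering, she can sequence DNA and RNA together and derive markers against the fraction replicated. I recommend letting DNA decide which cells stay.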